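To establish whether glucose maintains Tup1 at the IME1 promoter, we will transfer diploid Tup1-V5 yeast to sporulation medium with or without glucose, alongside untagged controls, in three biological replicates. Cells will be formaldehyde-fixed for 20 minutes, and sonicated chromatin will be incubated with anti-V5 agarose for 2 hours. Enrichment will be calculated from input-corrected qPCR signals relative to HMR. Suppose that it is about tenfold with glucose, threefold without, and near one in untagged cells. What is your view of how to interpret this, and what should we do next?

The untagged value near one shows that the beads do not favour IME1 over HMR, so the enrichment depends on tagged Tup1. Both cultures receive sporulation medium, which makes glucose the relevant difference.

One might ask whether Tup1 also binds near HMR, since that is the denominator. Any steady binding there would lower both enrichments by the same factor, leaving the roughly threefold difference intact. To create that difference, Tup1 recovery at HMR would have to triple on glucose withdrawal while staying constant at IME1. There is little reason to expect this at a constitutively silenced locus, and the input-corrected HMR values already being collected would reveal such a shift. HMR is a reasonable reference here.

Provided the three replicates agree, the result means that glucose maintains Tup1 at the IME1 promoter. Without glucose, the signal falls by about 70%, with some binding remaining. The next step is a time course of Tup1 occupancy alongside IME1 mRNA, to see whether Tup1 leaves before transcription rises.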